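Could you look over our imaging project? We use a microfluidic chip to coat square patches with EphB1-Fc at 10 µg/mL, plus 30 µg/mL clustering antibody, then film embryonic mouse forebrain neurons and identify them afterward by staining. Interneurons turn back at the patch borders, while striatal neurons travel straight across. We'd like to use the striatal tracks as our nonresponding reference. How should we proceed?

Before adopting that reference, test patches coated at five times your concentration. A surface that turns interneurons back may carry too little EphB1 to halt striatal neurons.

Prepare parallel chips with your current mixture and with 50 µg/mL EphB1-Fc plus 80 µg/mL antibody, each paired with equimolar Fc and matching antibody. Compare speeds on and off patches for each cell type. If striatal cells stall specifically on the stronger EphB1 patches, they are responders. These amounts come from coverslip assays, so your chip may need further titration.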